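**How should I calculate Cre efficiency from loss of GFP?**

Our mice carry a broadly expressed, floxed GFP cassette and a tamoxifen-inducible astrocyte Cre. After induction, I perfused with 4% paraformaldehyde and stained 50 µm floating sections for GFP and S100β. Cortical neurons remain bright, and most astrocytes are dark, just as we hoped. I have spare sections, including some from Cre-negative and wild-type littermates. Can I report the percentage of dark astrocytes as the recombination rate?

**Best answer:** First show that you can see GFP in astrocytes that still have it. After aldehyde fixation they may stain poorly even beside bright neurons, probably through epitope masking. Each missed cell would inflate your recombination rate.

1. Split neighboring sections from every genotype into two sets.
2. Wash them, then hold one set in 0.1 M Tris (pH 8.0) containing 50 mM glycine for 15 minutes at 80°C. Cool and rinse in phosphate buffer. Don't count on Triton or a room-temperature quench as a substitute.
3. Block, stain and image both sets alike. Keep using anti-GFP, because heat can dim native fluorescence.
4. Take each set's threshold from its wild-type tissue, check that S100β staining and morphology survived, and divide double-positive cells by all S100β cells.

The Cre-negative reporter mice are your key test. If heating raises their fraction while wild-type tissue stays blank, heat everything and measure GFP loss against that baseline. The evidence for heating is narrow and qualitative, so drop it if you see no gain.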